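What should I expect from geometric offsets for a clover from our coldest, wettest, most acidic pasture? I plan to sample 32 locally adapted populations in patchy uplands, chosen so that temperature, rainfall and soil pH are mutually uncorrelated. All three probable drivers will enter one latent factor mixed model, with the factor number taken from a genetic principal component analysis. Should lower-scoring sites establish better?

Population structure is the standard worry, and your latent factors are there to account for it. Fitting several predictors to few populations can also cause trouble when the model must share an effect among variables that track one another. Rankings then deteriorate, probably through noisy coefficients, and stacking separate fits can help.

That requires correlated predictors, however, and your sampling removes the correlation. Each variable supplies its own contrast, leaving no shared effect to divide.

Expect lower offsets to tend towards better establishment, without reading them as probabilities. Standardize the variables, fit all three jointly as planned, and use that model's effect matrix to rank the sites.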